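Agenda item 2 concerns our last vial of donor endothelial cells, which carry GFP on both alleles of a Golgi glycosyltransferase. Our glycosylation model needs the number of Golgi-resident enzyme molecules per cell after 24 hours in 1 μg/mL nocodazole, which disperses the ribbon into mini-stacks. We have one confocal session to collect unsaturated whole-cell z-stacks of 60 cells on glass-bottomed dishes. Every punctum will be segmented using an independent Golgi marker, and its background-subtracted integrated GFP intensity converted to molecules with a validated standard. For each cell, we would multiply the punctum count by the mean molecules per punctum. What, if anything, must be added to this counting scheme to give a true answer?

Multiplying a count by a mean looks vulnerable when mini-stacks crowd together, so the arithmetic deserves the first check. Provided both numbers come from the same cell, their product is exactly the summed signal of its puncta. If 300 stacks of 200 molecules are resolved as only 200 objects, the mean rises to 300 and the total remains 60,000. Merging would corrupt a claim about stack number or size, but the model needs neither. A skewed size distribution is equally harmless to a sum.

Signal left outside the masks matters more, because nothing compensates for it. However, mini-stacks are typically several hundred nanometres to a micrometre across, and an independent marker finds them even when their GFP is dim. Any fragments too faint to segment would have to be very numerous to rival the stacks. Enzyme that has recycled to the endoplasmic reticulum could be a sizeable pool after 24 hours, but it is not Golgi-resident, and background subtraction properly removes its diffuse contribution. Adding it back would answer a different question.

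The optics are favourable. Adherent endothelial cells are only a few micrometres thick and sit directly on glass, leaving little depth for attenuation or aberration. The stacks cover whole cells without saturation, and converting intensity to molecules is precisely what the standard has been validated to do. With both alleles tagged, there is no untagged population requiring a factor of two.

Prolonged nocodazole will arrest some cells in mitosis, but these round up and lack the mini-stacks being measured, so they are unlikely to be mistaken for the intended population. As for sampling, even 40% variation between cells would give a standard error of about 5% with 60 cells.

Nothing needs to be added. I am confident that each cell's punctum count multiplied by its own mean molecules per punctum gives the Golgi-resident total, within the accuracy of your standard. Use the vial and the session as planned.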